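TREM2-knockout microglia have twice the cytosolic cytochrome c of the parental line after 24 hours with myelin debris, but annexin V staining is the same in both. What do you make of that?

My best bet is that the knockouts have more mitochondrial stress, with limited cytochrome c release that hasn't committed them to apoptosis. That would fit their known difficulty handling myelin lipid, but I'd confirm that they really release more before claiming it.

These are the explanations I'd consider, in order:

- Release may be sublethal. A minority of mitochondria can permeabilise without killing the cell. You'd expect little caspase activity, largely preserved TMRE and stable cell numbers at 48 hours.
- Mitochondria may be breaking during preparation, if lipid-loaded knockouts are more fragile. Probe the cytosol for a soluble matrix protein such as citrate synthase, and for COX IV to detect carryover. If either rises with cytochrome c, switch to the lowest digitonin concentration that releases GAPDH, titrated in myelin-fed cells of each line.
- Annexin V may be missing a real difference in death. Dying cells detach or get eaten, and myelin itself contains phosphatidylserine, which can raise the background. Pool floaters with attached cells, count them, and include a myelin-only staining control.
- The lines may differ at baseline, through mitochondrial content or clonal variation. Compare untreated cells and whole-cell cytochrome c, then confirm in a second clone or by restoring TREM2.
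- The parental cells may release as much but export more. Microglia appear able to shed cytochrome c in microvesicles, even with low LDH, though whether TREM2 affects this is uncertain. Clear the medium of cells at 800 × g for 10 minutes, pellet vesicles at 10,000 × g for 30 minutes, and blot for cytochrome c, with COX IV to detect shed mitochondria.

The quickest check is to reprobe your existing fractions for the contamination markers. If they're clean, run both lines with and without myelin at 6, 24 and 48 hours, measuring cell number, caspase-3/7 activity and cytochrome c in mitochondria, cytosol and vesicles. Compare the lines by loss of mitochondrial cytochrome c per COX IV against their own untreated controls, since export could distort the cytosolic ranking. Include 1 µM staurosporine for about four hours as a positive control. Rising caspase activity and cell loss by 48 hours would mean that you simply sampled ahead of apoptosis.

If the blots remain ambiguous, stain fixed cells for cytochrome c and TOM20. That shows whether a few cells have released everything, which a bulk blot can't distinguish from a small leak in all of them. Check myelin uptake alongside, since the knockouts may ingest less and so receive a different effective dose.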